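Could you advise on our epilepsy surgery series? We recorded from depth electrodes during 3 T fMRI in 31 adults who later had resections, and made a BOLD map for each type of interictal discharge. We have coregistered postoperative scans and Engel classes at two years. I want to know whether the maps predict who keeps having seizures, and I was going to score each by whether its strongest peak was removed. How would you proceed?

Split the spared peaks first. Among maps with a clearly dominant peak, predict poor outcome only when no significant cluster was resected. Patients who lose a weaker cluster often do well, possibly because electrode artefact demotes the important activation. Run Fisher's exact test on peak removed versus nothing removed, against Engel I–II versus III–IV. List the intermediate maps as indeterminate, since pooling them can make roughly a third of your failure predictions wrong. Evidence is thin and other labs' results are mixed, so check by repeating your analysis with them pooled.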